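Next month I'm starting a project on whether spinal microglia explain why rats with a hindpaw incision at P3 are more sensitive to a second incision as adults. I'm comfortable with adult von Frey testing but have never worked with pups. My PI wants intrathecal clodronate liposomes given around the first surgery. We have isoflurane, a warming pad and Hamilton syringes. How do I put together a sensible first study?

Start with a pilot showing that you can deplete dorsal horn microglia without harming the pups. Liposomes penetrate tissue poorly and also kill meningeal macrophages, so this is the likeliest failure point.

1. Learn the injection with dye in cadavers, then terminally anaesthetised pups, with your vet's help. Use a 30G needle at the low lumbar midline and about 0.5 µl/g, aiming for 90% success.
2. Pilot standard 5 mg/ml clodronate liposomes neat and at half strength against PBS liposomes and uninjected pups. Inject at P2, since depletion takes a day or more. Count Iba1 cells at P3, P6 and P10 in three or four pups per condition and age, monitoring weight and hindlimb movement. Check cell shape too, since engulfing even PBS liposomes may alter newborn microglia, though this is uncertain in the cord. If the two controls differ, add saline and uninjected groups, with and without neonatal incision, to the main study.
3. For surgery, induce with 3 to 4% isoflurane and maintain around 2 to 3% on the pad, checking pinch response and breathing. Incise plantar skin and fascia from midheel to the first footpad, incise the muscle lengthwise, and suture. Agree analgesia beforehand, since nerve blocks and opioids can alter priming.
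4. Return pups warm, free of blood and rubbed in home bedding. Match time away from the dam, check milk bands and wounds daily, and tattoo away from the hindpaws.
5. For the main study, cross neonatal incision or anaesthesia alone with clodronate or PBS liposomes, randomised within litters. Budget for eight to ten per group per sex from at least eight litters, since neonatal microglial inhibition seems to prevent priming mainly in males.
6. At eight weeks, incise the same paw in everyone. Run blinded von Frey at baseline and days 1, 3, 7, 14, 21 and 28. Your key test is the neonatal incision by clodronate interaction, accounting for litter. Confirm repopulation in spare adults before surgery.

If depletion is poor or toxic, intrathecal minocycline is an option in this model, though it is less specific. Allow about five months altogether, and check now that your approval covers the neonatal procedures.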